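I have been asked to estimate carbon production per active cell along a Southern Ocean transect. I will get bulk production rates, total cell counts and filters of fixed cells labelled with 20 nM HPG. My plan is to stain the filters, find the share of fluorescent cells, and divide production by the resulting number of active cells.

My denominator depends on the chemistry. Standard azide finds roughly half the active cells that picolyl azide with copper protectant does, so it would roughly double my per-cell rates. I'll use the complete picolyl mixture, with 10 µM dye and 2:1 CuSO4/protectant (2 mM copper), for 30 minutes in darkness at room temperature. I'll click without agarose and then transfer the cells to 3% gelatine-coated slides, since in aged seawater embedding first doubles background and glass cuts it about threefold. Those counts, scored against killed controls, will supply my denominator.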